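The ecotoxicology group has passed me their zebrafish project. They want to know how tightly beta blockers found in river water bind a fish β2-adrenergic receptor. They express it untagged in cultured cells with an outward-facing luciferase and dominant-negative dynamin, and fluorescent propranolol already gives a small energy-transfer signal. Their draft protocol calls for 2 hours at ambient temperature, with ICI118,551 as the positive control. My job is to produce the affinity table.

I need to settle the temperature first. This readout tracks surface receptor abundance along with occupancy, and inhibiting dynamin does nothing to close the outward route. In the established β2 assay, low-dose ICI118,551 increases BRET at room temperature, perhaps by drawing receptors out, and ice cures the distortion. That is one pairing with an unconfirmed mechanism, so I'll have to find out whether the fish receptor does likewise.

Each compound gets twin plates for 2 hours, one on ice and one at ambient temperature, both read immediately after substrate. I'll remove the tracer-free background, set tracer alone to 100%, and view every low-dose point before fitting anything. If a reproducible hump appears only in the warm plate, I'll adopt ice. If it appears in both, I'll look for optical interference using cells without transfected receptor. If neither has one, their protocol can stand.

For monotonic curves, I'll use a one-site fit and Ki = IC50/(1 + [tracer]/Kd), with a temperature-matched Kd. I also need the IC50 to hold with longer incubation, and the table must state the temperature.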